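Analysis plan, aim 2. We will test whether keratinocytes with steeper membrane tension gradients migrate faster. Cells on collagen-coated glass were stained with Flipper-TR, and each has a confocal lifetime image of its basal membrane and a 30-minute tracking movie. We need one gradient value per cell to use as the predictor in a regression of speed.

The predictor will be G, from fitting τ(d) = a − G·d between 3 and 10 µm behind the protruding edge. Edge minus interior would include a high-lifetime rim, 1–2 µm wide, that persists without protrusion. It probably arises because the outline includes unadhered membrane, which reads about 0.25 ns higher, rivaling the entire gradient. Since this window is not benchmarked, we will confirm that rear slopes are near zero and that starting at 4 µm barely changes G. Only then will we regress speed on G.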